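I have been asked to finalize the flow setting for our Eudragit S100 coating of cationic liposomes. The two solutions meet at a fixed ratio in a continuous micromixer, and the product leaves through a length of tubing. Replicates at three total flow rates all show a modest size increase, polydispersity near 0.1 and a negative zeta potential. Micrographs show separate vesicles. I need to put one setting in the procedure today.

Coated vesicles carry the opposite charge to bare ones, so the two can stick if they meet. That is the likely trouble with gradual feeding into a beaker, where several slow rates can agree because all cause clumping. Our mixer, though, carries coated material away as fresh liposomes enter, so late arrivals never join a pool of coated particles while still bare. I therefore have no reason to add a bolus test. I will accept the agreement across the measured range, specify the middle flow setting and keep our routine size checks.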